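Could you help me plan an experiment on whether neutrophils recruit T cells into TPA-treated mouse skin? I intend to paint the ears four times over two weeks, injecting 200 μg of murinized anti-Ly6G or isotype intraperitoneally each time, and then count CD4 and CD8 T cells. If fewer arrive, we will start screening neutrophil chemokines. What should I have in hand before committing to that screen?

You need evidence that any T cell change follows from losing neutrophils. Your regimen clears them almost entirely, but in TPA-treated mice it also pushes up blood monocyte counts. An empty neutrophil gate therefore cannot tell you which change matters, and whether the added monocytes affect recruitment is an open question.

Bleed both inflamed groups 24 hours after every injection, and put counting beads into the final ear digests. Obtain absolute neutrophil and monocyte numbers from each sample. Identify neutrophils without Ly6G, since the injected antibody masks it. Don't judge by monocyte frequency, which climbs simply because neutrophils leave the denominator.

If neutrophils are gone and monocyte numbers closely match controls, your design stands. If monocytes increase at either site, rerun the schedule with 200 μg of rat 1A8 and its own isotype. Verify unchanged monocytes and substantial depletion in the endpoint ears. This version spares some neutrophils, so a negative result from it alone says less.

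Start the screen if both regimens reduce T cell numbers. If they disagree, put the money into a genetic neutropenia experiment first.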